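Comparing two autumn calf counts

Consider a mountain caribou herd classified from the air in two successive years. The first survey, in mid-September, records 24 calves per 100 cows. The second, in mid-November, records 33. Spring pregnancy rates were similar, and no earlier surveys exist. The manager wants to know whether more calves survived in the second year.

Put both counts on the same date before interpreting them. Although calves die throughout autumn, the observed ratio can increase, possibly because cows with calves are slower to enter easily seen groups. A late count is therefore not necessarily a conservative one.

Use adjusted ratio = observed ratio − b × (survey day − reference day), where b is the daily change. Ideally, b comes from local surveys, allowing for year, herd and population trend, and the calculation is repeated at both its confidence limits.

Without that history, try scenarios. Two months might add about 3 calves per 100 cows in a declining herd or about 20 in a growing one, and a small decrease is also plausible. The November count could thus correspond to a September value anywhere from the low teens to the mid-thirties, even before sampling error. Because that range includes 24, better survival is not established.

These scenarios rest on observations from one region and apply only to autumn counts with incomplete detection. Matching future survey dates removes the need for them.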